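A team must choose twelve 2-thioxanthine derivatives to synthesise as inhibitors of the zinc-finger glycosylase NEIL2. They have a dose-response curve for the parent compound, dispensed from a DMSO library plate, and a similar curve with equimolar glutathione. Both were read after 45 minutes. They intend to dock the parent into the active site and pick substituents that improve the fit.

**1. What must be established before docking?**

They must identify the inhibitor. DMSO storage can convert some 2-thioxanthine into a disulfide that oxidises zinc fingers, so docking the thione could direct twelve syntheses around an inactive molecule. They should analyse the library well by LC-MS and assay fresh, reduced, DMSO-free material beside it.

**2. Why is the glutathione curve little reassurance?**

The damaged fraction is 1 − exp(−kt). Suppose glutathione halves k from 0.1 to 0.05 per minute. At 45 minutes, damage is still 89%, against 99%.

**3. Which experiment should decide the plan?**

They should monitor zinc release at 500 nm for an hour using 100 µM PAR indicator and 5 µM enzyme without EDTA, including zinc standards and solvent, xanthine and enzyme-free blanks. They then compare rates at inhibitory doses without reductant, with equimolar glutathione and with fivefold excess TCEP. Release that parallels inactivation, with disulfides confirmed by non-reducing mass spectrometry, undermines ranking by pocket fit alone, although an initial binding step remains possible. TCEP rescue by itself would not settle the mechanism.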